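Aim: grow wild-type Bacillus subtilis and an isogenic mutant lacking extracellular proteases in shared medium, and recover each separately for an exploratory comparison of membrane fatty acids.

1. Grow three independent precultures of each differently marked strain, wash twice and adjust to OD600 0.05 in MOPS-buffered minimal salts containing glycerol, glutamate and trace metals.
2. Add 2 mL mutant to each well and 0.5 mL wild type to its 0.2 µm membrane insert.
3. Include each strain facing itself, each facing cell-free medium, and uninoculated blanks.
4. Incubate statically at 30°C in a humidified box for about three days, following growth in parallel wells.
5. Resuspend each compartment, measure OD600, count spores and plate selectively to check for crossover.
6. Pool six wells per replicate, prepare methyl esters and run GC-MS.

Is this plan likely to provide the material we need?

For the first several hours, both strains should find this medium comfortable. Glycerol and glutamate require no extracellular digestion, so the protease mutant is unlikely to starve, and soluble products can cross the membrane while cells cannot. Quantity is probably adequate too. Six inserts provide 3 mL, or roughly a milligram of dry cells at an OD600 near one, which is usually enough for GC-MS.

Could the mutant hold back the wild type? At equal densities, 2 mL against 0.5 mL makes it 80% of the starting cells. If protein were the only nitrogen source, so many non-producers could drain the digestion products and leave both strains barely growing, although results differ between labs, and some mixtures match or outyield pure producers. Here glutamate supplies nitrogen directly, so neither depends on shared protease.

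What will the material support? It will give fatty acid profiles of each population after three static days in shared medium. Each strain facing itself reveals position effects, resuspension collects surface growth, and selective plating checks separation. Some cells may sporulate, and the spore counts will show whether that could contribute to a difference. The profiles will not establish that proteases directly alter membranes, or predict growth on protein, but an exploratory comparison needs neither claim.

I would go ahead as planned, pooling six wells per replicate.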